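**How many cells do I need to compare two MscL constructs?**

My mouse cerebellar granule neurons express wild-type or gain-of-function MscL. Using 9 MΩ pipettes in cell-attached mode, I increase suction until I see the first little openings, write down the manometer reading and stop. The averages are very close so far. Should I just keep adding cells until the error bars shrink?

Give each patch more suction cycles, and compare the constructs only on full responses. These are large, low-noise currents that cut off sharply when you let go. Your little openings sound like partial responses, which often come first and can start at much the same pressure in both constructs, probably because of cytoskeletal support. Extra cells won't fix that.

Keep pulling to around 150 mmHg, release, let the trace recover and go again until you have several full responses. Budget roughly ten cycles at first, then standardize the timing and cap.

Sort the traces without knowing construct or pressure, and reject those with a lingering baseline shift. Threshold is the pressure where evoked current begins. Keep two averages per cell, one per response type, and use the spread of the full averages to plan your sample size. Report the partial values too, along with how quickly and how often patches convert.

This hasn't been widely validated, so look for stable full thresholds, matching values after excision, and no similar current in reporter-only neurons treated identically.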